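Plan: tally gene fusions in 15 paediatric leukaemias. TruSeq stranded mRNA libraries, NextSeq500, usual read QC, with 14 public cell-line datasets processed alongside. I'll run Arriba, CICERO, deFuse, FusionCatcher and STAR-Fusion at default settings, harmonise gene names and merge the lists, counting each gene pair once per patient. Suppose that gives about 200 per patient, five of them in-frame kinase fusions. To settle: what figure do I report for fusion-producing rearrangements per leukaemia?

The 200 is a count of candidate calls. How many could come from misalignment, paralogues, read-through transcription or library chimeras? To leave the tally intact, these would have to be a small minority. But paediatric leukaemias usually carry from zero to a few fusion-producing rearrangements, so 200 is roughly a hundred times too many. Merging five default outputs keeps every program's false positives, and read QC and name harmonisation remove almost none. The cell lines help only if used to filter recurrent artefacts. Even five in-frame kinase fusions per patient is implausible, since a kinase-driven leukaemia typically has one, and artefacts can be in frame too.

I need to require good junction support, favour agreement between callers, and remove homologous pairs, read-throughs and calls seen in normal blood or marrow. Known drivers, such as IGH rearrangements, merit inspection even from one caller. Survivors need DNA-level confirmation, with reciprocal products counted as one event.

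There is no rearrangement figure to report yet. I can report about 200 unfiltered candidates per patient, expecting roughly zero to three confirmed rearrangements each.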